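Cells that perform badly may be reacting to the protocol. The human line BeHAPe, probably fragile through an unintended mutation, develops membrane bulges after pipetting or transfer to fresh medium. These obstruct recording electrodes, and gentler handling in medium from earlier cultures partly relieves the trouble.

Primary blood vessel cells often express introduced DNA weakly, probably because they treat it as an invader. Adding more helps unreliably, whereas inhibiting their alarm pathway raises expression. In each case, progress comes from limiting a reaction to a standard step.

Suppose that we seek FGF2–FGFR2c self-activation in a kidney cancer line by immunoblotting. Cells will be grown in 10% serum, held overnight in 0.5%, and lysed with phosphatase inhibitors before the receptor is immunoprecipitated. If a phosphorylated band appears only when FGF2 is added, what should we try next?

Loading more lysate, like adding more DNA, would leave any cellular reaction untouched. The step that might provoke one here is serum withdrawal, which could make an active loop look absent. Unlike DNA delivery, it can simply be omitted.

Starvation can deplete endometrial cancer cells of their own FGF2, probably cutting off self-activation while leaving them responsive to added ligand. Labs studying other cell types report differing results, so the kidney line needs its own test. Repeat with 16 hours in fresh 10% serum beside 16 hours in 0.5%, and blot for both endogenous FGF2 and phosphorylated receptor. If starvation is responsible, both should be higher in full serum.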